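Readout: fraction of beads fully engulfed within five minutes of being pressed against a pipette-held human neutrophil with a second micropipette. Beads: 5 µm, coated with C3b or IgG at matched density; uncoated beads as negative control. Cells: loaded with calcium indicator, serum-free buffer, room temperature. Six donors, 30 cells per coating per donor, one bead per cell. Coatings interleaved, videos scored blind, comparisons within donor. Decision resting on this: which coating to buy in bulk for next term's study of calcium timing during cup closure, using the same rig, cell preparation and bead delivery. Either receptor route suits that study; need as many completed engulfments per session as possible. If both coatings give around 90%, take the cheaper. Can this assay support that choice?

I need the coating that gives the most completed engulfments on this rig. Both are established opsonins, but in the body they work at 37 °C, with serum proteins present and often on primed cells, so I should check what changes here.

Without serum, there is little factor I to convert C3b into iC3b, the main ligand for CR3. The beads would then engage mostly CR1, which on resting neutrophils is better at binding than at triggering uptake. Room temperature may also slow cup closure past five minutes, and the indicator may buffer calcium, perhaps affecting the two routes unequally. All of that would trouble me if the aim were to rank the receptors physiologically. But next term's study uses the same rig, preparation and delivery, and either route suits it. A coating that does poorly for these reasons should do poorly then too, which is just what the buyer needs to know.

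Could pressing the bead onto the cell hide a difference? It bypasses capture, so both coatings might reach the ceiling despite differing in stickiness. Yet the beads will be pressed on next term as well, making that a real practical tie, and price already settles it. The uncoated beads will show whether contact alone produces uptake.

Might attached beads be mistaken for engulfed ones? That is a problem with small particles in endpoint images, but here a single 5 µm bead is filmed against a cell less than twice its width, so the advancing cup can be followed. Blind scoring keeps expectations out of borderline calls. Interleaving spreads cell ageing across coatings, and using one bead per cell prevents carryover from an earlier engulfment.

That leaves precision. With 180 cells per coating, I get a standard error on the difference of about three percentage points near 90% success and five near 50%. Pairing removes baseline donor differences, though donors who favour different coatings would add uncertainty. I would expect a consistent twenty-point gap to show clearly. A five-point gap could be missed, but that costs only one or two engulfments per thirty attempts.

The assay can support this purchase. I would run it as planned and buy the clear winner, or the cheaper coating if both are around 90%.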